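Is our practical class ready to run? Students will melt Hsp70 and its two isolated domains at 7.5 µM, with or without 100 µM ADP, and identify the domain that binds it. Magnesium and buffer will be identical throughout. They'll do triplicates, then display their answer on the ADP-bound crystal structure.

Unequal magnesium would be the usual worry, but yours is matched. More interesting is the ligand-versus-blank design, which can pass off a generic effect as a specific one. In fly muscle, a transgene can similarly be blamed for unexplained changes caused by the driver that expresses it.

With an uncharacterised compound, a domain-dependent shift of 1–2°C can mislead, since detergent can mimic it. Reports conflict, and detergents shift melting either way, so there you would check matched detergent on every construct and require saturable binding.

But inventing a site requires that the site be in doubt. ADP's is established by the very structure your students will use. Run the class as written, and expect a rise of several degrees in the nucleotide-binding domain.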